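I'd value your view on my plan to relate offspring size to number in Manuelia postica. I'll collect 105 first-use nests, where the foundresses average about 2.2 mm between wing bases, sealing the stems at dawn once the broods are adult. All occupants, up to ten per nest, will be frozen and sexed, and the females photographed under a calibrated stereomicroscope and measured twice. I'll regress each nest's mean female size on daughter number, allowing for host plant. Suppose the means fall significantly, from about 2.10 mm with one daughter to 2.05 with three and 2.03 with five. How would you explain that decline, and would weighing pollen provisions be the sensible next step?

Sealing a stem at dawn catches everyone at home, which probably includes the foundress alongside her adult daughters. Sexing won't separate them, so each female mean would contain one mother, whose share shrinks as the brood grows. Is that enough to matter?

Suppose she measures 2.2 mm and every daughter measures 2.0 mm, regardless of brood size. With one daughter, the mean is 4.2/2, or 2.10. With three it is 8.2/4, or 2.05, and with five it is 12.2/6, or 2.03. That reproduces your entire decline with no change in offspring size. Measuring twice and allowing for host plant would leave it intact.

So I'd explain the trend as dilution of the larger mother's contribution, and I wouldn't weigh pollen yet. Identify her by wing and mandible wear, backed by ovarian development and sperm in the spermatheca. Avoid simply dropping the largest female, which introduces its own bias. Then regress daughter-only means on brood size, with maternal size as a covariate. Provisions become worth weighing if a decline survives that.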